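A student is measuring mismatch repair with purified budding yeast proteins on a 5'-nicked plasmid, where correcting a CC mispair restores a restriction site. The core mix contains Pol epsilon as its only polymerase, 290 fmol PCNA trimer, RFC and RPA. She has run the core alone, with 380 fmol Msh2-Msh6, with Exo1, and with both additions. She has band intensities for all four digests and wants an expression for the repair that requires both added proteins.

Begin by listing the ways a plasmid can become cuttable. The nicked strand can be excised and resynthesized, a polymerase can displace it past the mispair, or the substrate preparation can contain a little cuttable DNA from the start. Write the cut fraction as Y = B + D + E, where B is the starting background, D is displacement and E is excision followed by synthesis.

Subtracting a core-only control works if B + D is the same in every tube. That fails with abundant Pol delta, because Msh2-Msh6 in slight excess over PCNA nearly eliminates D through its PCNA interaction. Here the ratio is about 1.3, but the polymerase is Pol epsilon, which does not displace strands. D is therefore effectively zero throughout, and ordinary background subtraction is valid.

1. For each lane, calculate Y as the summed intensity of the two cut fragments divided by the total intensity of cut and uncut DNA.

2. The core has no excision nuclease, so Y(core) = B. Msh2-Msh6 adds no nuclease either, so its lane should give about the same low value.

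3. The Exo1-only lane contains B plus any excision and resynthesis that happens without mismatch recognition. Call that extra amount N, so N = Y(Exo1) − Y(core).

4. Net repair in the complete reaction is Y(both) − Y(core).

5. The gain that requires both proteins is net repair minus N. The background cancels, leaving Y(both) − Y(Exo1).

6. Confirm that the two fragments run at their expected sizes, as they should when no flap is formed. Repeat the reactions independently and report the mean and spread.

The student can use these differences as they stand. With no displacement product to suppress, she has no reason to expect a dip on adding Msh2-Msh6, and she does not need a PCNA titration to interpret her controls.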